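Reading hastily, I would have said that recorded grid cells, which track an animal's position, simply form a cleaner ring-shaped surface of activity than rhythm-free simulations. That holds when the most active moments are analysed, but random moments favour the simulations. Probably high activity picks out signal in one and noise in the other.

My note to myself is that a uniform procedure can take sides when the things compared respond to it differently.

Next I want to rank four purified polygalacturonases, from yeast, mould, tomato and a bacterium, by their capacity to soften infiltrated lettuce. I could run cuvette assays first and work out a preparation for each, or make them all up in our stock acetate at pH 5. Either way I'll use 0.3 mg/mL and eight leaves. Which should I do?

The stock buffer would be my uniform procedure, with the enzymes in place of the datasets. Any enzyme whose optimum is far from 5 could look weak. Unlike a sampling rule, though, my buffer could also damage the specimen.

For pectate lyases, infiltration pH can make or break leaf maceration. I only suspect as much for these hydrolases, but I'll take the first route. I'll profile each from about pH 3 to 9 by reducing-sugar release, since they don't make the lyases' UV-absorbing product. Each will be dialyzed into its best buffer and infiltrated next to its own dialysate. Extra patches at pH 5 should tell me whether the ranking moves.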